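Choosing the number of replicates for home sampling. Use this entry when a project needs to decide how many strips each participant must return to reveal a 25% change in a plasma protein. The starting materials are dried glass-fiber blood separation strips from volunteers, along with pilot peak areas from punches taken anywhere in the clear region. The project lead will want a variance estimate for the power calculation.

These peak areas come from plasma that wicked past the red cells, with recovery per area nearly twofold higher in the first 5 mm. Scattered punches therefore inflate variance.

1. Section spare strips to confirm the pattern, because supporting evidence is limited.
2. Extract one piece spanning 5 to 20 mm beyond the red cells, to exclude the rich band and average the gentler decline.
3. Correct shared shifts by multiplying responses by (mean total protein / strip total protein). Keep raw values, since real total-protein differences disappear.
4. Recalculate variance, so that replicate numbers reflect the improved sampling.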